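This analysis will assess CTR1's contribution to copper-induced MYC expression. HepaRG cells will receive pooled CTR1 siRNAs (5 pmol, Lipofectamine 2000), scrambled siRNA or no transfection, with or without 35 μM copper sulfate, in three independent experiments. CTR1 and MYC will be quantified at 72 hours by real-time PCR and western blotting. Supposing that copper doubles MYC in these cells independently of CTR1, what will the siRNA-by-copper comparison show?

The informative quantity is the fold induction of MYC by copper within each transfection condition. Each copper-treated sample will be compared with its own untreated counterpart, and the siRNA-by-copper interaction will be tested on log-transformed values. This separates a change in the copper response from any shift in baseline MYC caused by transfection. CTR1 mRNA and protein measurements will establish whether depletion was achieved at 72 hours.

If induction does not require CTR1, removing the transporter leaves the responsible pathway available. Copper should therefore raise MYC to the same extent in depleted cells as in the controls.

One consideration is whether the pool could also silence the related transporter CTR2. To alter this outcome, it would have to deplete CTR2 substantially, and CTR2 would have to carry the copper response. Silencing by siRNA depends on nucleotide matching, and the two transcripts are too divergent for their family relationship alone to make that likely. CTR2 also resides largely in endosomes and lysosomes, making it a poor candidate for the main route of copper entry. Such misattribution would chiefly be a concern if the pool reduced induction, whereas here there is no CTR1-dependent response to lose. It gives no reason to change the expectation or the design.

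The comparison should show lower CTR1 mRNA and protein in the targeted cells, with copper still roughly doubling MYC in the CTR1 siRNA, scrambled and untransfected groups alike. There will be a main effect of copper and no appreciable siRNA-by-copper interaction, with the ratio of fold inductions close to one, within the scatter of three experiments. With knockdown confirmed, this will be read as copper inducing MYC without needing normal levels of CTR1.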